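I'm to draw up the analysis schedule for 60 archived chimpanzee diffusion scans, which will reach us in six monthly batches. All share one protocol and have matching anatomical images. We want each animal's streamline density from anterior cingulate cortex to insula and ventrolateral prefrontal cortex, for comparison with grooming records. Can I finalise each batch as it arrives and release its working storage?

That depends on whether one pass will find the pathway, and this is a minor tract that has to traverse major ones. Tracking follows local amplitude. When most of a voxel's signal belongs to traffic going another way, streamlines join that traffic and the minor tract is undercounted.

In humans, front-to-back bundles in deep frontal white matter often hide these very connections. Macaque tractography does find them, so I can't assume which way chimpanzees will go. If they resemble us, I would be correlating grooming with false zeros.

I'll use the first batch to look for streamlines running laterally and turning back through the extreme capsule. If they appear reliably, batchwise processing can stand. If they are scarce and the crossing is dominated by anterior–posterior orientations, I'll need a correction that draws on the whole group.

The schedule must therefore keep every orientation image and reserve a second pass after month six. In that pass I would outline the crossing on a chimpanzee template, align the animals, and divide each direction's amplitude in each voxel there by its across-animal standard deviation. Then I'd retrack with identical settings. This can recover the human routes, but is untested with multi-tissue deconvolution and unproven in apes. Before opening the grooming records, I'll require tracer-like trajectories and agreement between cohort halves.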